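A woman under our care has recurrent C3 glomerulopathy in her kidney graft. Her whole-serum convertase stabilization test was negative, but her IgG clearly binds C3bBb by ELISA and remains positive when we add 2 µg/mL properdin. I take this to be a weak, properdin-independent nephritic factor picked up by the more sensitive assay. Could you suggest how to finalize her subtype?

Her antibody could instead be properdin-inhibited: serum properdin would hide its activity, while your lower ELISA dose would leave binding detectable.

Repeat the stabilization time course on a 1:1 mixture with normal serum, with and without Salp20 (6.25 µg/mL of undiluted serum) to block properdin. Judge each condition against its own healthy-donor cutoff once control lysis has subsided to background. Activity appearing only with Salp20 indicates inhibition, whereas independence requires activity both ways. Back this up with an ELISA properdin titration against functionally typed samples, and leave her unclassified meanwhile.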